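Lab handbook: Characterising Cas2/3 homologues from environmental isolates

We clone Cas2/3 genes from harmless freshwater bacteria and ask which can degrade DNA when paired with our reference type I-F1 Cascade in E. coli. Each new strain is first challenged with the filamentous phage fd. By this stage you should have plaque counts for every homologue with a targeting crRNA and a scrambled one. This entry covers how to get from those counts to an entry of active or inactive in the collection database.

Phage fd is a close single-stranded DNA relative of M13, which type I-F1 Cascade can suppress unaided. An incompatible homologue might therefore appear fully protective. The evidence comes from one system tested with M13, so check fd directly.

1. Titre fd on strains carrying targeting crRNA alone, with Cas2/3, with Cascade, and with both. Scrambling the crRNA cannot substitute for this, because it removes binding along with degradation. If Cascade alone matches the full system, the counts say nothing about the homologues. If protection vanishes without Cas2/3, they are usable. Recheck whenever the system, target or expression level changes.

2. Prepare a multicopy plasmid bearing the PAM and a protospacer that matches the full-length spacer throughout. Mismatches at the six PAM-distal positions of a 32-base target can prevent cleavage while preserving binding, so reserve those for a binding-only control.

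3. Transform every strain separately with target and non-target plasmids. Plate serial dilutions with inducer and selection for all plasmids, so cells cannot survive by discarding the CRISPR genes.

4. Divide non-target colonies per microgram by target colonies per microgram. Run at least three independent experiments to measure scatter.

5. Place each homologue against both Cascade alone and the complete reference system. This comparison matters most, because Cascade itself causes marked partial interference and only the excess belongs to Cas2/3. Make no call unless the gap between these controls clearly exceeds the scatter. A nuclease-dead variant provides another useful reference.

6. Confirm with purified proteins, because colonies report degradation indirectly. Incubate 5 nM target plasmid, 30 nM Cascade and up to 1 µM Cas2/3 for one hour at 37 °C. Look for nicking without ATP, degradation with 2 mM ATP and a regenerating system, and intact non-target DNA. Try cobalt, manganese and nickel before recording a negative, since magnesium may support only the ATPase.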